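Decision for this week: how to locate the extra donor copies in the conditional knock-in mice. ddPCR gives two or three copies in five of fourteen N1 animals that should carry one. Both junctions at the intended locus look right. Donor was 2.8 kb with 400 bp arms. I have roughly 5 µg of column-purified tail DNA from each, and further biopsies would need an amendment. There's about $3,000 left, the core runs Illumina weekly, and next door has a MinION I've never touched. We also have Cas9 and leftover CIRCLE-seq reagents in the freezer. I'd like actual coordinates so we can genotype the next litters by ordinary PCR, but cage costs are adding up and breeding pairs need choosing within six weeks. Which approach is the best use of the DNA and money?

I'd use Cas9-targeted nanopore sequencing, after a quick PCR for tandem copies. Your likeliest explanation is a concatemer at the intended locus, which leaves both junctions looking normal. Meanwhile, choose breeders from the other nine animals, provided they have one copy and an intact insert.

1. This week, run outward-facing donor primers on 20 ng per animal, with single-copy and wild-type controls. Sanger sequence any products. A donor-to-donor junction indicates a concatemer and gives you a genotyping assay, although it won't establish location.

2. Pick two or three affected animals, covering different founders and copy numbers, since siblings probably share insertions. Check their DNA on a TapeStation. Column preps are usable if most fragments exceed about 15 kb.

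3. In weeks two and three, dephosphorylate about 3 µg each, cut with Cas9, A-tail and ligate nanopore adapters. Use guides in donor-specific sequence where possible, with one reading toward each end, since reads favor the PAM side. Cut in separate tubes, then combine for ligation.

4. Ask your neighbors to load the MinION, and run animals sequentially with nuclease washes between them. Allow roughly $2,500 for two flow cells, reagents and guides.

5. Align to the mouse genome plus donor with minimap2. Several reads extending beyond the arms into the same flank give you a coordinate. Confirm each new junction by PCR across all fourteen animals by week five.

If the DNA is too fragmented, use donor-anchored, ligation-mediated PCR on the core's Illumina run. It is cheaper and needs only a few hundred nanograms, but short reads struggle to cross your 400 bp arms. Leave the CIRCLE-seq reagents frozen for the same reason. That assay can map insertions using guides against the donor, and about 4 µg may suffice if you fragment enzymatically instead of sonicating, but its 300 bp circles won't span your arms.

Unlinked copies can be bred away, whereas tandem copies will travel with your allele. Keep at least 1 µg per animal for confirmation, and check the first litters by ddPCR in case an insertion escaped detection.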